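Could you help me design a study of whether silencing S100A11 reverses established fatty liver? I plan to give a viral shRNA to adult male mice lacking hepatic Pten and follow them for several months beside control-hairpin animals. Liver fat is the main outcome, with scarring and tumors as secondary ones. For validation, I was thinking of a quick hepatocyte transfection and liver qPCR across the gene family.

Build your validation around protein from the treated livers. In mice like yours, S100A11 shRNA partly depletes S100A10 protein within a month, probably at a step after transcription, and the level remains low at five months. The mRNA is spared, and three days of siRNA in hepatocytes leaves the protein untouched, so both of your checks would reassure you falsely.

The depletion could enlarge or mask an improvement in liver fat. Laboratories have reached opposite results here, with S100A10 knockdown easing steatosis in some hands and accelerating it in others. Silencing S100A10 also reduces diet-induced fibrosis and increases tumor number, so your secondary outcomes may shift too.

Here is the plan I would follow.

1. Allow seven or eight mice per group for a one-month harvest, and the same for the endpoint. You need both because knockdown can decline to about half by week ten.
2. Measure S100A11 and S100A10 mRNA in every liver.
3. Separate 10 µg of liver protein on a 15% gel and blot for each protein with antibodies that discriminate between them.
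4. If S100A10 matches the controls, continue with your original comparison.
5. If it is lower, test a different S100A11 hairpin, which might spare it. Change over only if S100A10 holds and S100A11 falls just as far.
6. If the loss remains, add a group with only S100A10 silenced, to find which way it moves fat in your model. Add another with S100A10 restored during S100A11 knockdown, to identify the outcomes that belong to S100A11.
7. Measure tumor volume as well as number. Expect volume to fall by about half with no clear change in counts.

Describe any reversal of steatosis as an effect of the shRNA treatment until you have seen it with S100A10 preserved or put back.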